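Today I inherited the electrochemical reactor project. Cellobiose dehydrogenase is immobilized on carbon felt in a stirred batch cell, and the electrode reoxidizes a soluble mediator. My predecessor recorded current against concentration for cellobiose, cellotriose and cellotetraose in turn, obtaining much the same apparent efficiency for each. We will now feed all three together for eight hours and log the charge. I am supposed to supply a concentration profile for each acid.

The current arises from electrons passed on by whichever sugar the enzyme oxidizes, two per molecule regardless of length. Charge therefore tracks total oxidation without identifying the sugar. Dividing it according to the old efficiencies would assume that brief measurements on single sugars hold through hours of competition. Longer chains can take a larger share than such constants imply. The evidence for that is narrow, and I cannot tell whether our electrode will behave that way without sampling it.

I will run the equimolar feed three times at our working potential and mediator concentration, withdrawing small aliquots at roughly 1, 3 and 7 hours, or earlier if conversion is fast. Hydrophilic interaction chromatography, calibrated for every sugar and acid, will give the profiles directly. I will check each chain length's mass balance, since cleavage of the tetramer could resemble preferential oxidation.

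For each pair, the converted fractions give a selectivity of ln(1 − fA)/ln(1 − fB). Only if this stays steady and matches the efficiency ratio within both uncertainties will I use the inherited constants to apportion charge.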